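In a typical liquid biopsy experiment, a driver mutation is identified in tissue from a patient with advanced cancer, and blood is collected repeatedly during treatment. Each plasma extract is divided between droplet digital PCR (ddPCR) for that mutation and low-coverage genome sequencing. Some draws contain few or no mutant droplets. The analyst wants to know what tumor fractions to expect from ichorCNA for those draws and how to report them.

Judge each estimate against a floor measured in your own pipeline, and allow for high values even when ddPCR is negative.

The reasoning starts with molecule counts. An input of m nanograms holds about 300m copies of a locus, so at allele fraction f, Poisson sampling yields no mutants with probability exp(−300mf). A 10% tumor fraction predicts f = 0.05 for a diploid heterozygous driver, or 150 mutant copies in 10 ng. Chance cannot explain finding none. Either the genome-wide estimate is wrong, or that single assay misrepresents the tumor.

Now consider read counts. A one-copy gain raises depth by half the tumor fraction, a tiny shift at low burden. Fits can then plateau around 5%, even at 6× with low-purity initialization, or fall to zero despite tumor DNA. Why datasets differ is untested.

It follows that you need controls: score healthy samples withheld from the normal panel and independently established low-burden patient samples. Report any plateau as unquantifiable. Regard values well above it as plausible, and seek matching copy number changes in tissue.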